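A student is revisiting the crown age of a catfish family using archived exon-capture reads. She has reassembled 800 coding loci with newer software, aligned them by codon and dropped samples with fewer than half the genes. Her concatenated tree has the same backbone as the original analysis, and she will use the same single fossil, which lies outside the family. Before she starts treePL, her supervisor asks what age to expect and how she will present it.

**Should she expect to recover the original age?**

She should say that it may change substantially. Crown age is approximately calibration age × crown depth / calibrated node depth, with depths in substitutions per site. Reprocessing can alter this ratio by tens of percent while preserving relationships. The evidence is too narrow to predict the size or direction in catfishes.

**Would dating many bootstrap trees show that her age is stable?**

It would not, because resampled sites or genes inherit her processing choices. She should reproduce the original pipeline and also align her own loci both with and without codon awareness. She should filter each alignment at three thresholds, such as 15%, 50% and 80% of genes per sample, keeping the taxa that define both nodes. Every version needs new branch lengths, cross-validated smoothing and dated bootstraps under the same calibration.

**What should she present if the versions disagree?**

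After comparing depth ratios, inspecting outgroup alignments and repeating on shared taxa, she should tabulate every age and interval. Her headline should be the sensitivity range across defensible analyses. Data quality should determine her preferred estimate, whether or not it matches the original.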